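Lipid dyes are meant to reveal what an insect gland holds. In some species, though, the gland wall keeps dye out, and every specimen looks empty until you puncture one. Whenever a reagent must cross a boundary, repeating the experiment also repeats the obstacle.

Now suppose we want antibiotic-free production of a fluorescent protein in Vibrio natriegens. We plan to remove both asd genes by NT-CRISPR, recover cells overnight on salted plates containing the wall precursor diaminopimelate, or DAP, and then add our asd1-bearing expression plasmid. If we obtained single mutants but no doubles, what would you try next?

Our double mutant must live on an external chemical, which is useless unless it gets inside. Read DAP for dye and bacterial envelope for gland wall. Exclusion would kill precisely the cells we want, making a sound guide look faulty.

Feeding DAP does seem to fail in this species. Poor import is suspected but unmeasured. Since we need living cells, puncturing is no answer, so supply the gene before the final deletion. Give the asd1 mutant a constitutive asd1 plasmid, compatible with the editing plasmid and lacking its guide target and homology arms. Delete asd2 while selecting for both plasmids. This standard strategy is unproven here, so also edit an empty-vector strain on DAP. Recovering doubles only with complementation would point to failed feeding.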